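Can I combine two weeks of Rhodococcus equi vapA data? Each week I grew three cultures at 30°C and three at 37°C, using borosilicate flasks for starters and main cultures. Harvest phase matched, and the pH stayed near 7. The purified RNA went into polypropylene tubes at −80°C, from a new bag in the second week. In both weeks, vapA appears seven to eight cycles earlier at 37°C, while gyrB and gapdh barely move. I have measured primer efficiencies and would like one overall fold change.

Normalize each sample against its own week's 30°C cultures, then combine the results as usual. For each gene, calculate Q = A^(mean Cq at 30°C − sample Cq), where A is your measured amplification factor per cycle. Divide the Q for vapA by the geometric mean of the two reference gene values. Fit the log2 results with temperature as the factor of interest and week as a block, then convert the temperature estimate and its confidence interval back to fold changes. Count each independent culture once, after averaging its technical wells.

A change of tube lot can matter when live R. equi grows in the tubes. Certain plastic lots turn vapA on at 30°C and spoil the baseline, so plastic growth vessels need checking against glass. Your cells grew in borosilicate, which is glass, and the new bag held only purified RNA, which cannot switch on a gene.

You therefore need no lot comparison or fresh cultures. Seven to eight cycles is the expected separation, and you can go ahead with both weeks.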